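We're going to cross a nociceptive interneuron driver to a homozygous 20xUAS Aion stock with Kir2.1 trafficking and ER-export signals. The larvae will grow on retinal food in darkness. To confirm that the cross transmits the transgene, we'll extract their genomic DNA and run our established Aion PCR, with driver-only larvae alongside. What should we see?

High expression plus efficient trafficking can leave neurons malfunctioning with the light still off, possibly from leak or protein burden. This Aion construct does impair unlit behavior in those cells, which leads to underestimating their role. That is why behavioral work starts Aion at 5xUAS, although KCR1 starts at its validated 20xUAS.

To mislead you, though, the effect needs a readout that depends on neuronal function. Yours is the presence of DNA, which is the same however poorly a larva rolls. A homozygous parent passes the insert to all its offspring, so run the PCR as usual and expect the Aion band in every larva from the cross and in none of the driver-only larvae.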